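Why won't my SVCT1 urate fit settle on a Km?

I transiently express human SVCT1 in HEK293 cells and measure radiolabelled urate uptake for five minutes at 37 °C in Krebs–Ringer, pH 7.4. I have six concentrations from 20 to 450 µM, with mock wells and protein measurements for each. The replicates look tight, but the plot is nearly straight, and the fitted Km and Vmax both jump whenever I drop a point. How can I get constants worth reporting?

Nearly straight plots arise when every concentration lies well below Km, so the data determine only Vmax/Km. You need millimolar urate, which is hard to dissolve at neutral pH. At pH 10, you can work with 1.5 mM.

That may sound ruinous for transport. With urate's second pKa near 10, you might halve the expected uptake for dianion formation and deduct more for stress. This can underestimate activity more than twofold, because five-minute SVCT1 urate uptake is about the same at pH 10 as at pH 7.4. Neither its sensitivity to acid nor its pH profile with another substrate predicts this response. The reason is unknown, and it does not prove that the dianion is carried.

The evidence is too limited to exclude modest changes, and it does not cover long exposures or other transporters, so begin by verifying it.

1. Measure uptake of 10 µM labelled urate at both pH values in sodium-matched Krebs–Ringer. Use 20 mM CAPS for pH 10, but keep your usual buffer for pH 7.4, where CAPS barely works.
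2. Calculate clearance = (cell counts/mg protein/min)/(medium counts/µL). Subtract mock clearance at each pH, then estimate the alkaline-to-neutral ratio and its confidence interval.
3. Confirm that five minutes falls in the linear part of a time course and that cells remain intact.
4. If the ratio is near one, repeat the entire series at pH 10, up to 1.5 mM. If it differs substantially, stay neutral and report clearance over the soluble range.
5. Multiply clearance by concentration in µM to get pmol/mg/min, and fit v = Vmax × S/(Km + S). Expect a human Km around your top concentration, and therefore still loosely constrained.
6. Report pH 10 constants, since Km and Vmax could have shifted together.

Keep inhibition and other physiological work at pH 7.4. As a cross-check, test urate against dilute labelled ascorbate there. Simple competition predicts a remaining fraction of about 1/(1 + urate/Km). Expect stronger inhibition than the alkaline Km implies, which is another reason not to call that Km physiological.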